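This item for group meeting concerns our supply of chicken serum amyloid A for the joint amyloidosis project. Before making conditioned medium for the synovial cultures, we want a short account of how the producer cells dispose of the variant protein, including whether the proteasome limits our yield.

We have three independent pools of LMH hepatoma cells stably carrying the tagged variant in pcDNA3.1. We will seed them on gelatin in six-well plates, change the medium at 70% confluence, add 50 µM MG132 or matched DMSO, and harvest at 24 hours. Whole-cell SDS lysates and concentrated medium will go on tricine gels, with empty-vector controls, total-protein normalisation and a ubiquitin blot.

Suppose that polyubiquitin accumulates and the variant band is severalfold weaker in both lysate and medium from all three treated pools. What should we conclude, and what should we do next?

A weaker band is the opposite of what we would expect if the proteasome were destroying much of our variant, so it is tempting to conclude that it doesn't limit yield. But an inhibitor blot reports on degradation only while synthesis stays roughly constant. That is reasonable over a few hours at a modest dose, and doubtful after 24 hours at 50 µM. Prolonged proteasome blockade suppresses translation and can kill cells, and a small secreted protein needs constant replenishment, so its band could fade even if degradation had been completely stopped.

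Would our controls catch that? Polyubiquitin shows that the drug worked, but would accumulate in dying cells too. Total-protein normalisation mostly measures older, long-lived proteins and would hide a fall in new synthesis. Agreement among three pools argues against an integration or handling accident, although all three would share the same toxicity.

A simple secretion block fits poorly, because the lysate should then gain what the medium loses. Losses during concentration cannot explain the lysate either. Aggregation deserves more thought for an amyloid protein, but whole-cell SDS lysis should recover most forms, leaving only resistant material as a lesser possibility. Diversion into autophagy is conceivable, though nothing here points to it, and this much MG132 also inhibits lysosomal cathepsins. Reduced production in sick cells seems likeliest, but we have not demonstrated it.

We would therefore report that this treatment lowers recoverable variant and leaves the disposal route unresolved. Next we would run a pulse-chase in the same pools, labelling for 15 minutes with radioactive methionine and cysteine, then chasing for up to four hours with about 5 µM MG132 or DMSO and immunoprecipitating the tag from cells and medium. Rescue of total labelled variant would implicate the proteasome, and only increased recovery in the medium would suggest that it limits our yield. Conditioned medium for the synovial cultures should meanwhile come from untreated cells.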